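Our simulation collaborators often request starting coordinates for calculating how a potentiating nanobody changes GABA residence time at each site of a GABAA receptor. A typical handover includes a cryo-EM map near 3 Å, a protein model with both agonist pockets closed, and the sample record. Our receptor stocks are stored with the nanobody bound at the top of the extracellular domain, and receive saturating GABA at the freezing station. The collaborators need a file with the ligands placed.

Establish each site's occupancy before releasing coordinates. A potentiator bound ahead of GABA may shut a distant pocket while it is empty. Filling both sites by default could make a residence time depend on a ligand pose that was never observed.

1. Read the mixing order and incubation times first, because they largely determine the risk. Our stocks count as nanobody-first. For a doubly occupied starting model, preincubate fresh receptor with GABA before adding nanobody, and keep a matched nanobody-first sample.
2. List all contacted subunits and the lids they carry. Even a slight contact on β may tilt it and close loop C on its opposite face. Flag that pocket as possibly vacant in nanobody-first material.
3. Reconstruct without symmetry, since averaging mixes full and empty sites. Display strong GABA density at the unflagged pocket and examine the flagged one at the same threshold. Require comparable side-chain detail, and never import ligands from a template.
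4. Record tilt and lid closure against agonist-bound and antagonist-bound references, for which a silent binder is useful. Keep these measurements apart from occupancy, because an empty pocket can have the bound backbone shape.
5. Compare the two preparations. A closed site that is vacant only with nanobody first supports kinetic exclusion, so send the GABA-first model. Vacancy in both calls for checks on competition, negative cooperativity and local resolution before anyone simulates release from that site.
6. Attach nanobody affinities with and without GABA, along with washout recordings, to give the simulations an experimental check. Positive coupling does not guarantee a filled pocket on the grid, and a remote potentiator need not slow washout.

State in the handover that exclusion is a thinly supported explanation with no measured entry rates, and that undetected GABA may be present at low occupancy. It is less likely with silent or rapidly dissociating binders, or after incubation to equilibrium.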